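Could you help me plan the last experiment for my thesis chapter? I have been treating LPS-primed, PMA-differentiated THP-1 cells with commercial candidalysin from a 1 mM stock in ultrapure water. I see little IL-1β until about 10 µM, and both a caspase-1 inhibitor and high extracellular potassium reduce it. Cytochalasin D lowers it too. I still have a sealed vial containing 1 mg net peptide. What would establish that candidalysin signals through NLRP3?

First establish whether your cells are seeing dissolved peptide. Candidalysin in water can persist as particles a few micrometres across. These reduce its apparent potency roughly tenfold and can activate NLRP3 after uptake, which could explain your caspase-1 and potassium results. Cytochalasin D cannot settle this, because blocking phagocytosis can also reduce the response to dissolved peptide.

1. Add 302 µL of neat DMSO directly to the sealed vial's dry powder for a 1 mM stock. This is the decisive change. Heating your old stock or supplementing it with DMSO is no substitute.
2. Prepare a DMSO series at 100 times the intended doses. Dilute each 1:50 in serum-free medium and add 50 µL to wells containing 50 µL. Bring all controls and water-stock wells to 1% DMSO, and verify tolerance.
3. Expose primed cells to 0.1–10 µM for three hours, measuring IL-1β and LDH. Select a dose where IL-1β is still climbing, probably around 1 µM or lower. Higher doses can yield less, probably through cytotoxicity.
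4. View both working preparations at 200× alongside vehicle and a soluble control peptide. The DMSO preparation should lack microparticles, although invisible nanoparticles may remain.
5. Spin 100 µL of each stock at 100 × g for five minutes. Take off the top 80 µL and restore the remainder to 100 µL with the same solvent. Assay equal volumes of top, bottom and unspun material. Activity that shifts to the bottom is particle-associated.
6. Give cells 2 µM MCC950 for one hour before each preparation, with nigericin as the positive control. Inhibition of only the particulate preparation points to an artefact.
7. Immunoblot for mature 17-kDa IL-1β.

This advice rests on inhibitor work with one supplier's peptide in one cell line, and other laboratories report mixed results, so rely on your side-by-side test. Neither outcome excludes NLRP3 activation during real infection.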